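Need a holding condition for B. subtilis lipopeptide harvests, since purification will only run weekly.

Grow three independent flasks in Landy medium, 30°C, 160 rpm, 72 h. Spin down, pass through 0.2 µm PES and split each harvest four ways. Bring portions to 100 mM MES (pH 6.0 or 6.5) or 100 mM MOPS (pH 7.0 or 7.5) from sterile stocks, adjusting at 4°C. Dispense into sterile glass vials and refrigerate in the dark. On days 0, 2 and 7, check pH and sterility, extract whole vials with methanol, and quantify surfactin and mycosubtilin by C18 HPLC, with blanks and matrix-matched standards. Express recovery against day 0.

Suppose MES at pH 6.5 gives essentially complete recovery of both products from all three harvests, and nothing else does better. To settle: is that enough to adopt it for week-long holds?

A storage assay is simplest for a freely dissolved compound, whereas these lipopeptides form aggregates and collect on surfaces. Sampling only the liquid could make adsorption or settling look like degradation. Extracting whole vials with methanol avoids that, and matrix-matched standards account for effects of the medium and buffer on measurement.

The same extraction would also recover any fine deposit, so your result describes intact, recoverable product without proving that it all stayed dissolved. Surfactin precipitates mainly under more acidic conditions, however, and is largely ionised at pH 6.5. Mycosubtilin is less soluble and could settle somewhat in the cold, but settled material remains available for purification. It would be lost only if you discarded solids after the hold, and your clarification comes beforehand. Likewise, any loss on the PES filter precedes day 0, so it affects yield without distorting the storage comparison.

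Chemically, the main concern is opening of the surfactin lactone, which is favoured by alkali and warmth, while the amide-linked ring of mycosubtilin is sturdier. Secreted enzymes will pass through the filter, so sterility alone would not guarantee stability. You are testing real harvests for the full week, though, with those enzymes present. Hydrolysed surfactin should also shift on C18, making substantial breakdown unlikely to pass as complete recovery.

The buffer itself raises little concern. MES buffers well at pH 6.5, binds the medium's metal ions only weakly and is readily removed by the usual purification steps. Adjusting at 4°C handles its temperature dependence, and your pH checks would reveal drift. It will consume some extra acid if you purify by precipitation, but will not prevent that step. Nor does it need to beat the other conditions, since it only has to preserve both products.

On those results, I would adopt MES at pH 6.5 as planned. I am fairly confident that the risk of meaningful loss is low for filtered harvests kept cold and dark in glass for seven days.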